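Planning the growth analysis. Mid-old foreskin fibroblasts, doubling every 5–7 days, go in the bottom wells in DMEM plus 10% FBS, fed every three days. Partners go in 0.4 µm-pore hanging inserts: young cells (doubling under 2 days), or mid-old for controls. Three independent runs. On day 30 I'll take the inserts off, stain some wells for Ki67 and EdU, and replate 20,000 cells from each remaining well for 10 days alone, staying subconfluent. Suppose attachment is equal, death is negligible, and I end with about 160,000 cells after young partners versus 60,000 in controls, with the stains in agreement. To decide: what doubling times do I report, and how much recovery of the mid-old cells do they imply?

If this result were wrong despite agreeing stains, the likeliest blind spot would be the identity of the replated cells, since Ki67 and EdU would also label young intruders. At a two-day doubling time, young cells expand 32-fold in ten days, against threefold for your controls. Explaining the extra 100,000 cells would take roughly 3,500 young cells among the 20,000 replated, or fewer if they grow faster.

A much smaller early contamination could reach that level over 30 days, but it still needs a route. Fibroblasts can extend processes into 0.4 µm pores, but their nuclei cannot pass, which is why migration assays use pores several micrometres wide. That leaves a torn membrane or a spill, which should give erratic wells and is an unlikely explanation for a consistent effect across three runs. I would not discount the result on those grounds.

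With equal attachment, negligible death and no confluence, the counts convert directly into growth rates. Going from 20,000 to 160,000 is three doublings, or 0.30 per day. Going to 60,000 is 1.58 doublings, or 0.16 per day, within the starting range for your mid-old cells. Young cells exceed 0.50 per day, and these rates are the appropriate scale for judging recovery.

Report population doubling times of about 3.3 days after young partners and 6.3 days after mid-old partners. That is a 1.9-fold higher growth rate, averaged over the ten days after the partners were removed. It implies substantial but partial recovery of proliferation in the mid-old culture, closing about 40% of the gap to a two-day young reference, and somewhat less if your young cells are faster (about 28% at 1.5 days).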